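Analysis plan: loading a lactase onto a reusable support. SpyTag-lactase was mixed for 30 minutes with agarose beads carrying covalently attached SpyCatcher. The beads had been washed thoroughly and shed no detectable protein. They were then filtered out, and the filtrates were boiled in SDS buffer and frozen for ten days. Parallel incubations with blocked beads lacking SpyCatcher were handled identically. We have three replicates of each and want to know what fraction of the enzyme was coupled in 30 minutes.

The natural first choice is to thaw all the filtrates and compare their lactase bands on one gel, and that is the right choice here.

Such storage is a concern when unreacted SpyCatcher and SpyTag share a tube. Limited evidence suggests that they can keep coupling after boiling in SDS, which would deplete the unshifted band and inflate the result. In this experiment, the SpyCatcher left with the beads before denaturation, so the remaining enzyme has no partner.

1. Thaw and mix the samples, then load equal volumes of the test and control filtrates.
2. Stain with Coomassie and measure background-subtracted lactase bands within the linear range.
3. Calculate the coupled fraction as 1 − U/U0, where U is the intensity after SpyCatcher beads and U0 is the intensity after control beads. This reference allows for dilution and nonspecific sticking.
4. Report the mean and standard deviation of the three replicates.

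The result will stand as the estimate for 30 minutes, without a storage control or a repeat experiment.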